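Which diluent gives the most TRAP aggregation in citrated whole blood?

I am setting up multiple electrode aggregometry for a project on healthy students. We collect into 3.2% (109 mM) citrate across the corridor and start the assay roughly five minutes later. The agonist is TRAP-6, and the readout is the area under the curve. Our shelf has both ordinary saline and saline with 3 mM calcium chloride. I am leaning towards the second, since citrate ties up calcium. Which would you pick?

Use the ordinary saline (154 mM NaCl, 9.0 g/L) for as long as you are testing at five minutes. Your reasoning about calcium holds once blood has stood for half an hour. In very fresh blood, however, expect the calcium-supplemented response to fall about 30% short of that level, while saline already delivers its whole response. That appears to be enough to put saline in front, although nobody has established why.

Mix 300 µL of warm saline with 300 µL of blood and incubate for three minutes at 37 °C. Add 20 µL of 1 mM TRAP-6 (32 µM final) and record for six minutes.

If your schedule can change, testing at 30–120 minutes with the calcium diluent is preferable for routine work. Avoid drifting between five and 30 minutes, where it is unclear which diluent wins, and write down each delay.

The supporting data are sparse, so try both solutions simultaneously on blood from several students, at five minutes and again at 30. Work out the average paired difference, with a confidence interval, for each time.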